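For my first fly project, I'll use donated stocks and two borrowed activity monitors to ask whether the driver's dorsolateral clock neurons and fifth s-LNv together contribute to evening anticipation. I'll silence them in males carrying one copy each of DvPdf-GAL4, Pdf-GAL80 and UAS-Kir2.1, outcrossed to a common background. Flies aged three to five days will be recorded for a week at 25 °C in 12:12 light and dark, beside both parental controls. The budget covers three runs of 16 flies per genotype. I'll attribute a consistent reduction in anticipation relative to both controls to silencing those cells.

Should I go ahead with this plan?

The logistics look sound. Two standard monitors hold 64 flies, so all three genotypes fit in each run, and 48 males per genotype should reveal a substantial loss of anticipation. Outcrossing and both parental controls deal with background and insertion effects. Kir2.1 will be present during development, but that limits the wording of the conclusion without undermining the question of whether these cells contribute.

My main concern is the subtraction. Pdf-GAL80 spares the PDF neurons only if it supplies enough repressor for the GAL4 they contain, and success with another driver or at another dose does not guarantee that. DvPdf-GAL4 is strong in exactly those neurons, and here it faces one copy of GAL80. I cannot tell whether any activity will escape, but modest Kir2.1 expression could matter. Neither parental control would expose the leak, since neither expresses the channel, and it would recur in all three runs.

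A leak could also resemble the result you want. Reduced PDF signalling tends to advance the evening peak, which can lower an index comparing the last three hours of light with the preceding three, even when the evening cells work. Weak morning anticipation would be a warning, but that behaviour is variable enough that I would not rely on it to certify the stocks.

I would go ahead after one check. Cross the donated driver and GAL80 to UAS-GFP, or use your Kir2.1 if it is GFP-tagged, keeping single copies and 25 °C. Stain about ten male brains for GFP and PDF, beside a few without GAL80. If the PDF-positive cells are dark while the dorsolateral cells and fifth s-LNv remain labelled, run the behaviour as written. If PDF cells still show GFP, add a second GAL80 copy and recheck before spending the three runs.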